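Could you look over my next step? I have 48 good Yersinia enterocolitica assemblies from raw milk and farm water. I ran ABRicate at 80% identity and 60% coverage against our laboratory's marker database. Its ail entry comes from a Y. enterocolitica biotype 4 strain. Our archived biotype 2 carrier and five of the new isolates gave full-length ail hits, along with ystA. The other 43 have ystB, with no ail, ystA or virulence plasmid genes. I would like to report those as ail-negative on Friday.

A similarity search finds a gene only when the reference resembles the version in your organism. That is probably why VFDB, at your thresholds, can miss all Y. enterocolitica ail while detecting other virulence genes and the Y. pseudotuberculosis version. Such negatives need a same-species control and annotation. Your reference, however, comes from the right species, and it detects your known carrier, so go ahead. Report five isolates as positive and 43 as negative, as the other markers also suggest. Include the database version, reference strain, thresholds and the archived carrier's result.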